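What am I entitled to say about a cell that doesn't glow? I've been reading about chickens with a fluorescent reporter for the receptor CSF1R. A minority of their spleen dendritic cells stay dark despite having normal amounts of the receptor, and nobody knows why. Anyone who selects fluorescent cells first undercounts them.

In developing mouse cortex, small tracer injections meant to mark neurons projecting to lower brain regions miss the earliest-born group. If all unmarked neurons are assigned to the other projection class, the apparent birth order of the classes can reverse.

Both methods reach fewer cells than their users suppose, and the overlooked cells are struck off the membership list.

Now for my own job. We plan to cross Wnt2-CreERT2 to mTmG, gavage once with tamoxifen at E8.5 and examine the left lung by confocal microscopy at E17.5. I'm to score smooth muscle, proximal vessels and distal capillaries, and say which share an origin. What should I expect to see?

I too would be deciding membership by a label. A progenitor that has Cre but never switches its reporter resembles the dark dendritic cell. A compartment left blank resembles the early neurons, liable to be handed to another lineage. So I expect an undercount, and possibly bright proximal vessels beside apparently empty capillaries, although these progenitors do make capillary endothelium.

The chicken remedy, staining for surface markers, won't transfer, because a stain at E17.5 can't tell me what an ancestor expressed. I need a better record of the pulse.

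Here I rely on a fact that no analogy supplies: Rosa26 reporters can differ more than tenfold in recombination, and with this driver the dimmer R26R-EYFP far outdoes mTmG, for reasons unknown. I'll cross to EYFP/mTmG mice and compare littermates, boosting sections with anti-GFP. Before ruling on origins, I'll search thick sections for labelled capillaries, identified as endomucin-positive and VWF-negative.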